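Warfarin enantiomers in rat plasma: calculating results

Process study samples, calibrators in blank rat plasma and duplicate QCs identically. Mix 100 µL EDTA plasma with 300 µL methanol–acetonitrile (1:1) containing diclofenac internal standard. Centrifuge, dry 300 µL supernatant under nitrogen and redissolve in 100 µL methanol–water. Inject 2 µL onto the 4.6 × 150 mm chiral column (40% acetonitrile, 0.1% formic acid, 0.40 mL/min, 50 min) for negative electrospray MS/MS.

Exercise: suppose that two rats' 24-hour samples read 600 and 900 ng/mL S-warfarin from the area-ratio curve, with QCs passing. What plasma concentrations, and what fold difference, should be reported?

First decide whether the readings need a correction for sample preparation. Adding 300 µL of solvent to 100 µL of plasma gives about 400 µL, of which 300 µL is dried. The final 100 µL of extract therefore represents about 75 µL of plasma, so its concentration is roughly three quarters of the original, before any extraction losses.

It might seem that the readings should be divided by 0.75. However, the calibrators were made in plasma and went through the same steps, so the curve already converts an area ratio into a concentration in the original plasma. Diclofenac was also added before the transfer, so taking only part of the supernatant leaves the analyte-to-standard ratio unchanged. A further correction would overstate both results by a third. The passing QCs support reading the values directly from the curve.

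The fold difference is 900 divided by 600. Report 24-hour plasma S-warfarin concentrations of 600 and 900 ng/mL, with the second rat's concentration 1.5 times that of the first.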